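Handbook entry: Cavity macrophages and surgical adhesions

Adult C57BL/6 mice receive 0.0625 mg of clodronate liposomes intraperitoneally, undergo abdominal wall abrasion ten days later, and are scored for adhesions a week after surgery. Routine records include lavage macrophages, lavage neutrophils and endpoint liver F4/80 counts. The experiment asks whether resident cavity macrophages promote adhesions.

1. Collect lavage, liver and omentum from treated and control mice at 24 hours, surgery and endpoint. This dose clears cavity macrophages without overt neutrophilia, yet also kills most Kupffer cells within a day.
2. Count F4/80-high, CD11b-intermediate liver cells, then report their TIM4-positive fraction. Replacements initially lack TIM4, so restored totals can conceal turnover.
3. Compare omental TIM4 within CD102 subsets, whose baselines differ. Partial loss seems likely, although the evidence is indirect.
4. Credit cavity macrophages only after an independent test, such as rescue with purified cells, because several tissues were depleted.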